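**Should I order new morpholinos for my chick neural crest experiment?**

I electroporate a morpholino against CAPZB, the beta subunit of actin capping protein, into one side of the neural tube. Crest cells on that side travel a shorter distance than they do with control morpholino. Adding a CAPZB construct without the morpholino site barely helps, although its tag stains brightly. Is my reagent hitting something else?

**Best answer:** You can't tell yet. Try supplying the alpha subunit along with your resistant beta first.

Capping protein is an obligate heterodimer, and its subunits are unstable apart. Leaving alpha untargeted doesn't guarantee a spare pool for your construct to join. Bright staining doesn't settle this, because unassembled or aggregated protein stains too.

Set up control-morpholino embryos and four CAPZB-morpholino groups, receiving empty plasmid, beta, alpha, or alpha plus beta. Drive both from the same promoter, equalize total DNA, and measure distance at one stage. Try several beta doses with alpha present, settling on the smallest that restores migration. Also give alpha and the pair to embryos without knockdown, since extra capping protein could itself alter movement.

Compare every rescue with both the morphants and the controls. If only the combination brings distances back toward normal, that supports a specific effect.

The evidence for this kind of rescue failure is narrow, so check it for your protein by blotting soluble and total beta, expressed with and without alpha.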